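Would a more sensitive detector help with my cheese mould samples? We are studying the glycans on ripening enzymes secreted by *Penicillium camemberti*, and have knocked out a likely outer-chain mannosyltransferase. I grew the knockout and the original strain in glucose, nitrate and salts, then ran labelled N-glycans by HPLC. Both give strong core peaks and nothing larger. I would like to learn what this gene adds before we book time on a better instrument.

Best answer: Spend the effort on new cultures first. No detector can find a glycan that the parent never made, and your salts medium may leave this pathway unused. Its relative *Aspergillus fumigatus* offers the precedent: Och1-dependent glycans are detectable with Sabouraud broth and undetectable with minimal medium, probably because expression differs. That may not hold for your mould, so test it directly.

Set up both strains in your current medium, in Sabouraud and in at least one other broth, at a temperature that suits *P. camemberti*. Do not let a dirtier background put you off. Split each batch among the strains and an uninoculated flask, and treat them all identically. If you can, include the knockout complemented with a constitutively driven copy. Profile total secreted protein and keep recording long after the Man9 standard elutes.

You are after parental peaks that vanish in the knockout, stay out of the blank and reappear with the added copy. Verify those by mass spectrometry and mannosidase treatment. If only the constitutive strain gains peaks, the protein is active, so keep varying the medium. If all three remain alike, measure expression and ask whether another transferase covers the same job.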